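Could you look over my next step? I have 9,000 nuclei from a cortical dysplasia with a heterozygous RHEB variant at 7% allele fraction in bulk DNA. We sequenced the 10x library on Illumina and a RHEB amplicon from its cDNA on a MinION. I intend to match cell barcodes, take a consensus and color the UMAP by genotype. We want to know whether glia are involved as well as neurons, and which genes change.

Keep that output as a permissive set, but do not read lineages from it. Even good consensuses can give implausibly many mutants, possibly because chimeras and tag errors create false molecules.

Extract the barcode and UMI pairs that Illumina assigns to RHEB in your retained nuclei. Nanopore reads matching both tags form a second, strict set. In each set, build quality-weighted UMI consensuses and combine them into nucleus genotypes. Roughly 7% to 14% of genotyped nuclei should be called mutant. If you get several times that, demand more reads per UMI and more UMIs per call.

Color your UMAP with strict calls and let them decide which types are involved. This filter loses real molecules and its error rate is unknown, so leave thinly covered types unresolved. Labs differ over whether microglia carry such variants, so any that remain mutant deserve a DNA check, ideally in single nuclei, before removal.

Within carrier types, compare mutant with reference-only nuclei using permissive calls for power, and verify that strict calls give the same directions.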